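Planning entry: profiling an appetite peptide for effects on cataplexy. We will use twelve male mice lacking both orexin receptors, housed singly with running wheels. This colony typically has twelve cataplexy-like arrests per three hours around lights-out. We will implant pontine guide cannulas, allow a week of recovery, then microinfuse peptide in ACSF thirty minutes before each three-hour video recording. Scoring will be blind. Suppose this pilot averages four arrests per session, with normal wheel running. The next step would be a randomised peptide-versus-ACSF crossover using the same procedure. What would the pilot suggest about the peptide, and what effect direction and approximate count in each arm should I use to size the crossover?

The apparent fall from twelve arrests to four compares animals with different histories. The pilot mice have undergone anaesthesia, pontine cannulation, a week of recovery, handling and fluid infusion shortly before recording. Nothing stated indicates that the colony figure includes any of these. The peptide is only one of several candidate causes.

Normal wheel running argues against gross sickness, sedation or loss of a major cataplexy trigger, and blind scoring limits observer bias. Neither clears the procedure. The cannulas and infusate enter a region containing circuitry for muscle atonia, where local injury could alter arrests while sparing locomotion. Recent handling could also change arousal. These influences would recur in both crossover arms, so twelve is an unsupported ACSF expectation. Every pilot infusion contains peptide, so four is no more a vehicle measurement than twelve is. The ACSF count could lie on either side of it, and a sufficiently disruptive procedure would reverse the apparent direction of the drug effect.

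Logic identifies that possibility but cannot rank it. The magnitude comes only from experimental results in narcoleptic mice, in which pontine cannulation and vehicle infusion shortly before recording tend to leave arrests close to zero. Support for this is thin, and injury has not been distinguished from handling stress. It is nevertheless the more relevant starting point. With means of 0.5 and four, and variance twice the mean, the paired difference is 3.5 with a standard deviation of three, which twelve mice should detect.

The pilot tentatively suggests that the peptide increases cataplexy. Size the crossover for a several-fold rise, from about half an arrest per session with ACSF to about four with peptide, using twelve mice. A higher vehicle count would erode power, so record the pilot animals once after ACSF before finalising the design.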